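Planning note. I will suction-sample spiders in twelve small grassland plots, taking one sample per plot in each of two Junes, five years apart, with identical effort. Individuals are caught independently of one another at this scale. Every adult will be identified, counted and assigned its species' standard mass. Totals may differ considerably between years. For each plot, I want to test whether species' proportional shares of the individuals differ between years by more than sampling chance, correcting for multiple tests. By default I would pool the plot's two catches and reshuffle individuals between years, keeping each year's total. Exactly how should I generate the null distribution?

Your test will register a difference in the species composition of two catches, so what matters is whether anything besides changed shares could produce one too often. Clumping could, because a patch of one species would count as many independent observations, but you state that individuals are caught independently at this scale. Unequal totals make the smaller catch noisier, but keeping each year's total reproduces that noise in every shuffle. Rare species undermine the asymptotic chi-squared distribution, which you won't be using. The standard masses play no part, since your hypothesis concerns shares of individuals.

With independent captures and equal shares, every allocation of the pooled individuals to two catches of the observed sizes is equally likely. Your default is therefore an exact conditional test, even with one sample per year.

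For each plot, list every adult from both years by species. Randomly assign, without replacement, as many to the first year as you actually caught then, and give the rest to the second. This fixes both the year totals and the pooled species totals. Calculate a statistic chosen in advance, such as Pearson's chi-squared on the species-by-year table, for the real data and for each of 99,999 shuffles. The p-value is one plus the number of shuffles at least as large as the observed value, divided by 100,000. Then apply Holm's correction to the twelve p-values, which remains valid if the plots are correlated through shared weather. That many shuffles comfortably resolves the strictest threshold, about 0.004 for a familywise rate of 0.05.

A rejection will mean that the shares among catchable adults differed between those two sampling occasions, which is the comparison you have set up. Given independent captures, I see no risk of inflated false positives from the reshuffling, so go ahead with your default.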